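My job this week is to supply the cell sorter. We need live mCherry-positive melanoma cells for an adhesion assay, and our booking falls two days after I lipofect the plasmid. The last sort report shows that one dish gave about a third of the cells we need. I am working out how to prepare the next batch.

Tripling the dishes would leave any lipofection-induced apoptosis untouched, so I should try blocking caspases first. That can give me more survivors, with a larger share expressing. I will put 100 µM Q-VD-OPh, a pan-caspase inhibitor, into the growth medium 20 minutes ahead of the complexes and maintain it until harvest. Because few lines have been tested, I will compare absolute live red counts against matched DMSO, collecting the floating cells too. I must also check that our adhesion readout does not depend on caspases.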